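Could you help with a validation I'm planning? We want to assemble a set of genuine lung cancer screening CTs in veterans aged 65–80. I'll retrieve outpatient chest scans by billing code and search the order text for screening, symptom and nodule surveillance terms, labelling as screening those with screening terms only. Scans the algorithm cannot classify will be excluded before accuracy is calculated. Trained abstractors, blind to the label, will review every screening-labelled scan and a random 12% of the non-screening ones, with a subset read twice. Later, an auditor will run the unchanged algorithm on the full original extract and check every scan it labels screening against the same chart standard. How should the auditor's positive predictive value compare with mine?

Positive predictive value is the number of truly screening scans among those labelled screening, divided by all scans labelled screening. The comparison therefore turns on whether the validation and the audit have different scans in that denominator.

The most obvious difference is that the validation drops unclassifiable scans, while the auditor starts from the full extract. Excluding difficult cases often flatters accuracy. Here, however, the unchanged algorithm will again fail to classify those same scans, so none will receive a screening label or enter the auditor's denominator. The exclusion can inflate sensitivity, because genuine screening scans may be lost among them, but it cannot alter positive predictive value.

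The second difference is that only 12% of non-screening scans are reviewed. A raw table would then overstate sensitivity and understate specificity, unless those scans were weighted by about 8.3. Positive predictive value uses none of them. Every screening-labelled scan is reviewed in both exercises, so the two are censuses of the same set, with no difference in prevalence or sampling to account for.

That leaves the chart judgements. Reviewers may disagree over ambiguous indications, and an auditor checking only positives may know the label and lean towards confirming it. With the same chart standard, this is likely to move only a few borderline cases, and the double-read subset will indicate the scale of ordinary disagreement. A substantial gap would require the standard to be applied systematically differently, which nothing here suggests.

The auditor's positive predictive value should therefore be essentially the same as the validation's, and identical if the chart judgements agree. It properly describes the purity of the assembled screening set. Reporting the number of unclassifiable scans alongside it will make clear that it does not describe how completely screening scans were captured.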